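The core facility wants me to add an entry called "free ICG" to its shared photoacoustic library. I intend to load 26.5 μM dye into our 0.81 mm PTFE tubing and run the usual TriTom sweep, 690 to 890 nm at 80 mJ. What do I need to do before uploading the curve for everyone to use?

The usual move is to average the tube and upload. But here ICG forms a ring, and its spectrum sits about 20 nm redder than in a cuvette, with more even bands.

I'll scan identical copper sulfate, nickel sulfate and water tubes alongside, with absorbers at peak optical density 1 per centimeter, and inspect the cross-sections. From background-subtracted means S and cuvette spectra A, I'll compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ). If nickel reproduces its cuvette curve and ICG doesn't, the calibration stays and this entry stays out of the library.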